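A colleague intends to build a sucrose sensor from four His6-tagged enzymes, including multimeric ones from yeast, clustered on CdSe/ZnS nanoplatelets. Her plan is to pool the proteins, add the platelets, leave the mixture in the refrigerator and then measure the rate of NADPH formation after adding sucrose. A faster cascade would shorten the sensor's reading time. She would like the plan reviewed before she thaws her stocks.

The pooling step deserves another look, because it may cost her speed. With seven E. coli glycolytic enzymes on these platelets, addition in pathway order gives higher flux than premixing, and reverse order gives lower flux. Her cascade is different, and results vary between labs, so she should check whether she gets that gain.

She should put the platelets in buffer first, then add each enzyme in the order it acts, mixing gently and waiting 10 minutes each time. Alongside, she should make her premix, a reversed assembly, one with a quarter of the platelets added before each enzyme, and a particle-free control. Each needs three independent preparations, equal amounts and the same dark incubation of at least 3 hours at 4 °C.

Platelet concentration also needs titrating, starting near 1.25 nM, because an excess lowers flux. So does vigorous shaking during readings.

I recommend planning around pathway order, and keeping it for the sensor provided its lead over the premix exceeds the scatter between preparations.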